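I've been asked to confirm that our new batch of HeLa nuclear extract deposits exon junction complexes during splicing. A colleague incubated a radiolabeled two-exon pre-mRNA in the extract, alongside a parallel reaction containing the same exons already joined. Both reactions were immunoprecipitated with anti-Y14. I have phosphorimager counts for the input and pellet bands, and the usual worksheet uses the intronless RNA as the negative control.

These RNAs were incubated in a tube, and the control has the same sequence as the spliced product. What separates them is whether they went through splicing, which is exactly the effect I'm supposed to measure.

I would hesitate if I were using an endogenous intronless mRNA to define background in a cellular IP. There, eIF4A3 and Casc3 can bind single-exon RNAs weakly, and dividing by one can hide real association. Results vary among labs, so I would check such a reference against a control IP and after depletion.

Here, any splicing-independent binding belongs in the baseline, so the worksheet is right. I'll divide pellet counts by input counts for the spliced mRNA band, correcting for the fractions loaded, and do the same for the intronless RNA. Then I'll divide the first recovery by the second. I need to box the spliced product separately from the remaining precursor. If it is reproducibly recovered well above the intronless control, I'll report that the extract supports splicing-dependent deposition.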